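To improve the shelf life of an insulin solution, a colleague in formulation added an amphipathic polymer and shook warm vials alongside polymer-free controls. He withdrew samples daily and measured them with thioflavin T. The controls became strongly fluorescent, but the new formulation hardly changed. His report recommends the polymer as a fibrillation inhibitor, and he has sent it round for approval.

Ranking formulations by fluorescence assumes that dye reaches fibrils equally well in each, and a polymer that binds fibrils may break that assumption. Aβ42 monomer can form plentiful fibrils in non-ionic amphipol with little signal, possibly through coating. Whether insulin and this polymer behave likewise is unknown, so the protection could be real.

Before approval, he should examine same-day samples from both formulations, plus polymer alone, by negative-stain electron microscopy across several fields. Numerous fibrils in the dim formulation would show under-reporting, whereas their absence would support inhibition. Meanwhile, he can claim only lower fluorescence.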